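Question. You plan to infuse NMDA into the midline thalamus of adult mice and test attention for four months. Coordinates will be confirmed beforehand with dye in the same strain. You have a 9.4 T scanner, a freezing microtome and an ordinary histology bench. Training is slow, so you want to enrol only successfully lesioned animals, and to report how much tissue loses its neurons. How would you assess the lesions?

Model answer. Targeting so small a brain is the obvious concern, but the dye trials will settle the coordinates.

The harder matter is that two different quantities are wanted, early success and eventual loss, and convenient readouts also register the tissue's reaction to injury. A reaction has its own extent and time course. It can reveal that damage has begun while giving a poor outline of what dies.

In rat thalamus at 7 T, T2 brightness can be distinct and at its largest one hour after NMDA, with almost none after vehicle. It separates successes from failures, yet averages about five times the final volume. Cresyl violet can err the other way, possibly because it also stains glia. Low-power tracing can recover only half the loss, and less after months. Scans might therefore exaggerate these mouse lesions and routine sections understate them. That is only a suspicion, since species and scanner differ and laboratories' results are mixed.

I would run a pilot with NMDA and vehicle mice, scanning at one hour and again at three in case the signal appears later. I would stain adjacent sections for NeuN and with cresyl violet, and choose a scan time and cutoff that separate confirmed lesions from failures. In the main experiment, that cutoff would decide enrolment only. Reported volumes would come from NeuN outlines of the neuron-free zone, including gliosis, with summed area multiplied by section spacing.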